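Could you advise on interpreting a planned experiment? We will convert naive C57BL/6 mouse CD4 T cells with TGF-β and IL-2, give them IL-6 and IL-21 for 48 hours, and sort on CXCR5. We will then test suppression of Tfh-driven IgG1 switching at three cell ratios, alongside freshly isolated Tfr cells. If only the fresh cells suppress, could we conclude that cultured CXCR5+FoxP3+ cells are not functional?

Reply: Most people would first question the assay's sensitivity, but suppression by your fresh cells would answer that.

My concern is that you establish one characteristic, change the conditions to obtain another, and then select only on the second. Whenever the later conditions can reverse the earlier change, this collects cells that have exchanged one characteristic for the other. Any functional test then describes a different cell from the one intended.

After IL-6 and IL-21, most CXCR5+ cells derived from induced Tregs are FoxP3-negative. Your sort would be dominated by them, so suppression would be underestimated, and you might abandon a useful model without having properly tested it. You may have seen these cytokines used successfully with TGF-β on Tregs from immunised mice, but those cells retain FoxP3.

You can obtain the intended cells in one step, since TGF-β induces both markers and their own IL-2 sustains FoxP3 while allowing CXCR5. Seed 4×10⁴ naive cells per 200 µL well on anti-CD3 and anti-CD28, coated at 2 µg/mL each. Include TGF-β immediately, starting at 5 ng/mL, with 10 µg/mL each of anti-IFN-γ and anti-IL-4. Use no IL-6, IL-21, IL-2 or anti-IL-2. Expect roughly 40% or more double-positives on day 3.5. Sort then, preferably with a FoxP3 reporter, and confirm the protein by intracellular staining before judging their ability to suppress.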